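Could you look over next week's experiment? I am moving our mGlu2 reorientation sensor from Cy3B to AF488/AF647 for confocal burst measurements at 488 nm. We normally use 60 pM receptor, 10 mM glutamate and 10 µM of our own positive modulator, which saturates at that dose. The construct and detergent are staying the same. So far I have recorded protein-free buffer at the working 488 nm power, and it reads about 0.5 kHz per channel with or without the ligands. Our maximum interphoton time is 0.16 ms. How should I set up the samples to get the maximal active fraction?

An active fraction measured after a hasty cut in dose could come out too low, because your modulator might no longer saturate. Stay at 10 µM.

A reduction is needed when a ligand adds enough light at the new wavelength to obscure single molecules. BINA raises the background at 488 nm, for example, so it is taken from 10 µM to 1 µM for AF488. Your buffer reads the same with and without ligands at the wavelength and power you will use, so your compound has no such problem. The donor and acceptor channels total about 1 kHz, comfortably under the roughly 6 kHz threshold set by your interphoton limit.

1. Make up 60 pM receptor with 10 mM glutamate and 10 µM modulator, plus a glutamate-only control containing equal solvent.
2. Collect bursts with your usual search settings.
3. For every condition and channel, subtract the background rate multiplied by the burst duration from the raw counts.
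4. Compare state populations with your Cy3B results, since the efficiency peaks can move with the dyes, and record the dose beside each.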